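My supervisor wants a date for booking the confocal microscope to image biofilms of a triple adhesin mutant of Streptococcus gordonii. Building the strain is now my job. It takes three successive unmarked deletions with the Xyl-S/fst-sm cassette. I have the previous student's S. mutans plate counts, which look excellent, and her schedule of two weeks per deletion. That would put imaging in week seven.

I can't promise week seven from another species' counts. Her cassette could carry XylR(A7S), which performs like XylR(A7T) in S. mutans but is about a thousand times weaker in S. gordonii, leaving practically no selection. That is known from just one strain, so ours needs checking.

I'll sequence her cassette, obtain A7T if needed, and compare the variants at my three loci by plating dilutions with and without xylose. Once each site shows at least a thousandfold drop, with normal growth otherwise, I'll book. No drop means changing the cassette and moving the date.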